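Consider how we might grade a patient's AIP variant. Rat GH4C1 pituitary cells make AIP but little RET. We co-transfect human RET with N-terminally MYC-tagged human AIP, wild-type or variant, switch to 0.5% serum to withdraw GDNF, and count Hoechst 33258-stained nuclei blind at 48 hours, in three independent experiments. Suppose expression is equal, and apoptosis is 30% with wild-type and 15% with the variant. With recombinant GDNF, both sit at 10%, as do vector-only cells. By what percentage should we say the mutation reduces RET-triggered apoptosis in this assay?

Hoechst scoring picks up condensed or fragmented nuclei whatever caused them, so your counts include background death from transfection and low serum. With no RET-triggered apoptosis you would expect 10%, as both vector-only and GDNF-treated cells show. Comparing 15% directly with 30% would therefore understate the effect.

Could extra, tagged human AIP itself kill cells or disturb rescue? Both arms share the tag, species and expression level, and GDNF returns both to the vector baseline. Appreciable independent toxicity or impaired rescue would have left them above it, so neither explains the gap.

Endogenous rat AIP does limit what the number says about the protein, since even an inactive variant could leave some RET-triggered death. A RET-only arm would help distinguish simple loss of function from interference with rat AIP, but would not change your comparison with wild-type.

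RET-triggered apoptosis is 20 percentage points above background with wild-type and 5 with the variant, so report a reduction of about 75% relative to wild-type AIP in this assay. Give the raw percentages alongside it, and avoid translating that into the protein retaining 25% of its activity.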